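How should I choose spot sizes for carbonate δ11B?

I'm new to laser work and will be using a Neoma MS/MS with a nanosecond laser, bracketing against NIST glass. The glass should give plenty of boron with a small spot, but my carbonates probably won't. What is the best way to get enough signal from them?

Enlarge the spot on the glass and the carbonate together. Pick one diameter between 50 and 80 μm, keep the laser settings identical, and aim for about 40 mV of 11B or more.

Enlarging only the carbonate spot makes δ11B read high on this set-up, whereas Neptunes read low, as a plasma-loading model predicts. A carbonate spot smaller than the glass spot shows no detectable bias, though its noisier data could mask a small one.

Use equal spots, and verify a carbonate standard against its accepted value before running unknowns.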